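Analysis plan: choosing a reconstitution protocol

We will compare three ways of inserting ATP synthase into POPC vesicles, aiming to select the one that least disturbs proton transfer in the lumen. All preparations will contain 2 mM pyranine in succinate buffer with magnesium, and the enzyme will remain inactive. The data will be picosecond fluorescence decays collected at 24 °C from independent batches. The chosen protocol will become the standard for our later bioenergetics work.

**Reference.** Disturbance will be measured against identically loaded, protein-free vesicles. Under these conditions, trapped pyranine already has an apparent rate about half that of dye in water. Ranking by closeness to 9 ns⁻¹ could thus reward whichever protocol leaves the most dye outside, since that dye obscures the slower lumenal decay.

**Samples.** Each batch will start from 5 mg POPC, rehydrated with buffered 2 mM pyranine and extruded through 100 nm pores. Every sample, including the reference, will pass through a Sephadex G-25 NAP-10 column after all reconstitution steps.

**Rate estimation.** We will use excitation at 400 nm and emission at 470 nm. One initial fitting window and one treatment of the instrument response will apply throughout. The effective rate will be a free parameter, provisionally initialized at 5 ns⁻¹.

**Quality checks.** Dilute dye in water must return approximately 9 ns⁻¹. A substantially lower value will send us back to correct the response or fit. Vesicle samples near the bulk rate will be refiltered and remeasured. We will also examine lipid-free loading solution at lumenal pH in a thin cell. The bulk constant will be adopted only if water, loading solution and refiltered vesicles all support it.

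**Interpretation.** The origin of the slowdown is not established. Equal slowing in the loading solution would show that membranes are not needed to explain it, whereas slowing restricted to vesicles would point toward encapsulation without establishing binding. Neither outcome changes the ranking procedure. Small offsets can accompany inactive synthase and will not automatically count as damage. We will draw no conclusions about the membrane surface from soluble dye.

**Decision.** For each batch, we will calculate D = |k(protocol) − k(reference)|/k(reference). We will select the protocol with the smallest mean D, choosing the simpler one where differences fall within batch variation.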